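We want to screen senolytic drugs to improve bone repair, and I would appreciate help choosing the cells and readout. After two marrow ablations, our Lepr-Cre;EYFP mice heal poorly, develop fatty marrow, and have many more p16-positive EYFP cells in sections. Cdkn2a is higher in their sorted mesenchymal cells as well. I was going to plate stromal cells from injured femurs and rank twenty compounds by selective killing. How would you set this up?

That ranking could select drugs against the wrong cells. Adipocytes inherit EYFP and probably carry most of your p16 staining, while sorting largely discards them, so the qPCR cannot identify its source. Evidence here is limited, so check your sections first. Co-stain p16, perilipin and LepR, assigning nuclei in z-stacks. For each mouse, count total and p16-positive cells separately among labeled adipocytes, perilipin-negative LepR-positive stroma, and the remainder. Pursue the stromal screen only if the positive fraction within stroma exceeds that in controls. If adipocytes dominate, test whether they impair repair before targeting them.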